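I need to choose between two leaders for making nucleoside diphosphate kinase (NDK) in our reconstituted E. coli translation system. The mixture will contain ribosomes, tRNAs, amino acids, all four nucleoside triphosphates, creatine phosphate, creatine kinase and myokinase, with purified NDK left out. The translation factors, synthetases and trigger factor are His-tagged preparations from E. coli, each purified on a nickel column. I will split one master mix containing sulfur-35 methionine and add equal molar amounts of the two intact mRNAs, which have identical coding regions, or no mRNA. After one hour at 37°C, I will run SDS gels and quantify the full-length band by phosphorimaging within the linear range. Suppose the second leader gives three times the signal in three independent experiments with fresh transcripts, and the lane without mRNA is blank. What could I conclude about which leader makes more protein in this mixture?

Identical coding regions mean that each finished chain carries the same number of methionines, and one master mix gives both reactions the same specific activity. Within the linear range, band intensity therefore tracks the amount of full-length protein. The blank lane excludes labelling of something already in the mixture, and three experiments with fresh transcripts make a single bad RNA preparation an unconvincing explanation.

The unusual feature is that my product is part of the system's energy supply. Translation consumes GTP, and NDK normally regenerates it from GDP using ATP. With the purified enzyme omitted, newly made NDK could support its own synthesis, so a small early advantage might grow into a large one. I cannot tell whether that happens, because leaving NDK out does not guarantee that its activity is absent. Proteins purified from E. coli over one nickel column can carry traces of this very efficient enzyme, and the other kinases may recycle some GDP. My blank lane would reveal neither, since it shows only newly labelled protein.

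Would either case change my choice? If background activity already keeps GTP plentiful, the new enzyme matters little and the ratio reflects the messages fairly directly. If GTP recycling is limiting, both messages make the same enzyme from the same starting conditions, so feedback should favour whichever was already ahead. It could alter the size of the gap, but it gives me no reason to expect a reversed ranking. Likewise, any difference in RNA stability during the hour is a real part of a leader's performance. Measuring contaminating NDK would help explain the ratio without changing which construct I use.

I can conclude with good confidence that the second leader makes about three times as much full-length NDK in this mixture after one hour, and I would choose it without further controls. I would report that as a yield under these conditions, since it need not mean threefold faster initiation or the same advantage with another protein.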